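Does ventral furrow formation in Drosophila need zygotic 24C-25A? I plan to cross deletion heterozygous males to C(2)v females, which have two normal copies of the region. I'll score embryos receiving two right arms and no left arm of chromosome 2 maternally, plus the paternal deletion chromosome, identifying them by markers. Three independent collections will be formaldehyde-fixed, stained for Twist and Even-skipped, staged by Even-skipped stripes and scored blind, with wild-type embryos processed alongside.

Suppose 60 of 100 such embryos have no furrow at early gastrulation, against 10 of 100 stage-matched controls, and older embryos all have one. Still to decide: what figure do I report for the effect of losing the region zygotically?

The tempting figure is 60% minus 10%, or 50 percentage points. If that proved wrong despite good staining and normal controls, where would I find the mistake? I would go back to the cross. The scored embryos get two right arms from their mother and one whole second chromosome from their father. Besides lacking 24C-25A, they therefore have only one copy of the rest of 2L and three copies of 2R. The wild-type controls share neither imbalance, and they have different mothers too.

Could that produce a sizeable part of a 50-point difference? Early embryos tolerate much aneuploidy because they run largely on maternal products, but furrowing depends on prompt zygotic transcription. In particular, snail lies on 2L, and halving its dose can delay invagination. Since all the older embryos have furrows, the phenotype is a delay, which is just what I would expect from that dosage change. Normal Twist staining would not exclude it. I think the background probably contributes, and it could explain most of the difference.

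I also wonder whether aneuploidy shifts the Even-skipped pattern used for staging. That seems a smaller risk, and I can check it against the extent of cellularisation.

So I would report no figure yet for zygotic loss of the region. The 50 points describe the deletion, arm imbalance and maternal background together, and the older embryos show that a furrow can eventually form without the region. I would cross the same C(2)v females to males with an intact, suitably marked chromosome 2 and score the same one-2L, three-2R class, or use equivalent non-deletion siblings. The figure to report is 60% minus that control's frequency: if it were also near 60%, there would be no detectable deletion effect. Deletion homozygotes and their siblings from an ordinary heterozygous cross would then test the effect at normal arm dosage.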